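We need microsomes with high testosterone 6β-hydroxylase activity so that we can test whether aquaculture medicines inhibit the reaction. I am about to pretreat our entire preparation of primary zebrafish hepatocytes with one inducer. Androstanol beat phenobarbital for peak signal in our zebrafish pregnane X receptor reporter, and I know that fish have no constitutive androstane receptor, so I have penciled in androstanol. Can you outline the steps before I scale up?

Run a small hepatocyte pilot first, and include phenobarbital. At millimolar concentrations it can yield about twice the activity that androstanol does, even without that receptor. Your reporter indicates roughly where induction will occur, but its peak signals can point you to the weaker inducer and leave less activity for your inhibition assays.

1. Prepare vehicle controls and dilution series around each reporter midpoint. Expect half-maximal induction near 20 μM for androstanol and 1 mM for phenobarbital. Take phenobarbital to about 3 mM, since stopping at 100 μM would miss most of its effect.
2. Treat for 48 hours, then measure viability and 6β-hydroxylation per milligram of protein.
3. Fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration, EC50 is the half-maximal concentration and n is the slope.
4. Scale up the treatment with the greatest maximum in healthy cells.

The expected order rests on little evidence, so let the pilot decide. Hepatocytes might simply consume the steroid, an untested idea that you can check by measuring androstanol in the medium over time.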